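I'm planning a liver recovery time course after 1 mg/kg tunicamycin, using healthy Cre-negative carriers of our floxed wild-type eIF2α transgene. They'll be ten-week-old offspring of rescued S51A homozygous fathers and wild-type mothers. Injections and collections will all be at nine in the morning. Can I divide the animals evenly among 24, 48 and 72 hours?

Daily rhythms in the liver are the usual concern, but your fixed hour takes care of them.

What made me pause was scheduling a challenge around animals whose fitness is known from ordinary life. An untaxed pathway tells you little about its capacity. Some intestinal T cells, for example, give almost no hint that they can produce interferon-γ until the right priming signal arrives.

In this colony, stress can reveal the opposite surprise: healthy rescued homozygotes can die before 72 hours, probably because the transgene supplies too little protein. That requires the transgene to be their only source of wild-type eIF2α. Every one of your mice will inherit an endogenous wild-type allele from its mother, and heterozygous carriers mostly survive this dose.

Go ahead with equal groups at all three times, with your usual vehicle controls and welfare monitoring.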